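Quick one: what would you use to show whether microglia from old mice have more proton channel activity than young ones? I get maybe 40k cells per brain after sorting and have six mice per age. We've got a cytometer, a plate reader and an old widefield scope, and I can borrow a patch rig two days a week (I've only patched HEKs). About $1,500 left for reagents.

I'd use whole-cell patch clamp. It measures the channel directly, needs very few cells and separates more current from simply bigger cells. Microglia are smaller and more fragile than HEKs, so practice on spare mice first.

1. Prepare one young and one old mouse per rig day, blinded if possible. Plate the cells as a small drop on coated coverslips, allow an hour to attach and record that day, because culture changes them quickly.

2. Use about 100 mM buffer in both solutions, MES at pH 6.0 inside and HEPES at pH 7.5 outside. Bring them to 300 mOsm with TMA or NMDG methanesulfonate, including 1 mM EGTA and 2 mM Mg.

3. With 5 to 8 MΩ pipettes, wait five minutes after break-in. Hold at −60 mV and give 2 s steps up to +80 mV every 15 to 20 s. Keep the temperature consistent, since Hv1 is very sensitive to it.

4. Confirm that the slow outward current reverses near the proton equilibrium potential (about −87 mV, usually falling somewhat short) and is inhibited by 100 µM zinc in EGTA-free bath. If channels open at rest, hold at −80 mV. If tails are tiny, leak pulls reversal toward zero, so check instead that lowering bath pH reversibly shrinks the current. Keep stable cells with little current, since excluding them could hide an age difference.

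5. Aim for five or six cells per mouse, and compare pA/pF at one voltage using mouse averages, so n is six per age. That will only reliably detect a large difference.

Allow three weeks of recording, plus practice. The solutions should cost a few hundred dollars, leaving enough for Hvcn1 qPCR on the leftover cells.

If you can't get seals, load cells with BCECF on the widefield, acid load them with an ammonium prepulse and measure zinc-sensitive pH recovery in sodium-free, high-potassium solution. It samples more cells but is less direct, and you'll need nigericin calibration and unloaded controls because old microglia are autofluorescent. I'd skip the plate reader with so few cells.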